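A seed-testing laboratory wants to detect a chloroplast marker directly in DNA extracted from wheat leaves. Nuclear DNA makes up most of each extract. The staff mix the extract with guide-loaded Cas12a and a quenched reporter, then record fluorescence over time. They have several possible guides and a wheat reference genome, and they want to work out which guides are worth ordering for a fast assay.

Signal begins after searching, which includes pauses at decoys bearing a PAM and matching seed. Thus, time lost ≈ decoys visited × time per visit. Genome counts address only the first factor, and equal counts can leave severalfold differences in slowdown. Composition helps rank the remainder, although the mechanisms are unproven. Among each guide's first eight spacer bases, favor about five or more purines, then low GC. Pyrimidine-rich seeds, particularly uracil-rich ones, tend to lose most time. This trend is unconfirmed in wheat, so choose finally by time to half-plateau fluorescence in extract.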